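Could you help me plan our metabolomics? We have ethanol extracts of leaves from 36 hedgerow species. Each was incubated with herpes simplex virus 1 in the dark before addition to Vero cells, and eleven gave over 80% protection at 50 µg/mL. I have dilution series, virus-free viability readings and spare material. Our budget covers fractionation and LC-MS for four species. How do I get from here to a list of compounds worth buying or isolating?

First establish how much protection remains unexplained by pheophorbide A, because every later choice depends on it. This chlorophyll breakdown product occurs in most alcoholic leaf extracts and can act against enveloped viruses at tens of ng/mL, even with dark incubation. At 0.1% by mass, your dose delivers 50 ng/mL. Following raw protection could spend your budget rediscovering it, while rejecting everything that contains it would discard good leads.

1. Quantify the pigment in all extracts by HPLC at 650 nm against an authentic standard.
2. Titrate the pure compound with your virus, cells and lighting in three independent runs. Use up to twenty concentrations, clustered in the steep region. Fit fractional protection as P(c) = c^h / (EC50^h + c^h), where EC50 gives half protection and h is the slope.
3. At every dose, calculate c = dose × pigment mass fraction and excess = measured protection − P(c).
4. Compare at the lowest strongly protective, non-toxic dose within a dose-dependent response. Dilute further if the prediction nears 100%, since saturation conceals other actives. Consult your viability readings, because toxicity can depress apparent protection and stimulated metabolism can inflate it.
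5. Keep extracts with over 80% protection and a positive excess beyond the combined uncertainty of measurement and prediction. Start with ten percentage points for noise and refine that from controls. Take up to four by excess, breaking ties by lower effective dose.
6. Partition these between ethyl acetate and water, then fractionate. Repeat the comparison at both stages, because the pigment concentrates unevenly.
7. List LC-MS features enriched in fractions with excess over their inactive neighbors, identify them, and test the pure candidates.

Excess may still reflect tannins, related pigments or synergy, and this approach has not been shown to deliver new antivirals. Results differ between labs, so use step 2 to check that the pigment matters at your concentrations.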